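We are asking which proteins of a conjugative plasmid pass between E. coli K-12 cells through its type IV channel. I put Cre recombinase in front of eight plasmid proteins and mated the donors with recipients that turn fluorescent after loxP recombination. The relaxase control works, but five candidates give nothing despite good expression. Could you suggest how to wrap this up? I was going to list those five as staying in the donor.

Call those five inconclusive, and build candidate–Cre partners for all eight in the same vector. Type IV signals usually lie at the C-terminus, but some substrates transfer well only when tagged there, and neither good expression nor a relative's behaviour identifies the workable end. Check expression, then mate both versions from normal and transfer-defective donors alongside Cre alone. Count a protein as delivered if either version reproducibly beats background and needs the channel. Support for this comes from a few CyaA fusions, so your pairs will test it for Cre.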